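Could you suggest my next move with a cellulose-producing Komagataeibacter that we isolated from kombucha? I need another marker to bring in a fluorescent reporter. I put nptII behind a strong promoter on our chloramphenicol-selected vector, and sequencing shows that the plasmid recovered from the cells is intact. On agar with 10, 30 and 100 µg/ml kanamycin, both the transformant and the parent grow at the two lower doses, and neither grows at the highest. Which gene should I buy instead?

Keep nptII for another round. A marker that fails with one drug on agar may still select with a related drug or in liquid, and your plates also leave everything between 30 and 100 µg/ml unexplored.

1. Add neomycin, paromomycin and G418, which the same enzyme inactivates.

2. Give each its own series, starting with 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml and extending upward if the parent survives. For kanamycin, fill in 40, 50, 65 and 80. Put both strains on every plate.

3. Run all four drugs in broth too, since the answer may differ there.

4. Look for doses that completely stop the parent while the transformant grows. Even a range narrower than twofold can serve.

5. Try such a dose on a fresh transformation alongside cells given no DNA, and check colonies by PCR. Heavy streaks can flatter a marker.

I can't predict which drug, if any, will suit your isolate. Record each drug and medium separately, and buy a different kanamycin resistance gene if they all fail.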